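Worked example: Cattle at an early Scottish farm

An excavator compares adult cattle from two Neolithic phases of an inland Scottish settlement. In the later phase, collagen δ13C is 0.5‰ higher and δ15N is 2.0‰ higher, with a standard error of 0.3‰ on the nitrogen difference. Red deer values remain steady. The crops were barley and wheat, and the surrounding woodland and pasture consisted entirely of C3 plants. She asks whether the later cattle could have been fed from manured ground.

Where animals shift towards wild C4 herbs, both isotopes can rise naturally, and the C4 minus C3 nitrogen offset, multiplied by the dietary shift, must be subtracted. That offset is not found consistently and needs checking in local vegetation. These cattle had no C4 plants to eat, so the usual comparison applies.

The 2.0‰ increase exceeds six standard errors, and the steady deer values argue against a general environmental change. Manuring is a sound candidate, alongside dung-enriched pasture and physiological effects. Charred cereals from both phases would provide an independent test.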